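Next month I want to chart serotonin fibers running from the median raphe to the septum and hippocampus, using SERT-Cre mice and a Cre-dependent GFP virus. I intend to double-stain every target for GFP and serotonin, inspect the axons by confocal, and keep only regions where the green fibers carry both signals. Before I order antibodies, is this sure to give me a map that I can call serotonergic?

Ordinarily I would check the somata and count all the green, which can overstate the projection, since these viruses can express without Cre. My plan tests the axons themselves, so it does support the claim wherever they pass. In confirmed raphe targets, a large majority of labeled axons contain serotonin, and GFP gives the right broad picture.

It won't classify every fiber, though. A negative one could come from another cell type or be a serotonin axon that stains too weakly, so I'll record it as unconfirmed.

I'll incubate with chicken anti-GFP at 1:1,000 and rabbit anti-serotonin at 1:5,000 for 48 hours at 4°C, then take stacks with the 63×/1.4 objective at one Airy unit. Serotonin must follow the fiber through consecutive planes, and nearby serotonin axons must stain at that depth.

To look for leak, I'll give several Cre-negative littermates identical treatment, with fluorescent beads to verify placement. Long green axons in them would show which fields leak can contaminate. I'm ordering the antibodies and mapping the regions that pass.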